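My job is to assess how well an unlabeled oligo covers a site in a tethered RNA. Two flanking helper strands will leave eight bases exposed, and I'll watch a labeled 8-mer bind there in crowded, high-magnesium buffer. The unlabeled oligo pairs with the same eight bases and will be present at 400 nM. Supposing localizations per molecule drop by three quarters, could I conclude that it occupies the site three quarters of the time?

My readout is a product: how often the reporter arrives, multiplied by how long it stays. Whenever a rival shares the site, either factor might change, since the rival may end visits as well as prevent them.

If my oligo halved both arrivals and dwell, I'd get the same three-quarter drop. At equilibrium that would still mean three-quarters coverage, but shortened visits that escape detection would deepen the drop and exaggerate the coverage, so the count alone won't support the conclusion.

In short DNA gaps, 100–600 nM complementary competitor can markedly shorten probe dwell without a designed toehold. Displacement is a suggested explanation, and results differ among labs. For RNA it's only a suspicion, which I need to test. I'll titrate matched and single-mismatch oligos separately at 0, 100, 400 and 600 nM, fitting dwells and counting arrivals at each step. Shorter exposures should reveal whether brief events are escaping me, and a final competitor-free movie will test for lost sites. I'll read the decline as pure blocking only if dwell stays flat.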